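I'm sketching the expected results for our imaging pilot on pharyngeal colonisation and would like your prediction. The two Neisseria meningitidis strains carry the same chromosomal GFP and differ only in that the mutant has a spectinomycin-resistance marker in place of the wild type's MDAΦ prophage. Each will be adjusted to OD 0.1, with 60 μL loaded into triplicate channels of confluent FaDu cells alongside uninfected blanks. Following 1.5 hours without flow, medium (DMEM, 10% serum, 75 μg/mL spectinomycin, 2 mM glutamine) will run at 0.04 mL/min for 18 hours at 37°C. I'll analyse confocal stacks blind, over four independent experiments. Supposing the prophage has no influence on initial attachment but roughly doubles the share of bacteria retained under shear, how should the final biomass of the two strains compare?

Let's start with what the confocal sees, which is GFP in whatever bacteria remain after 18 hours. That depends on attachment and retention, but also on survival and growth, so we need both strains to grow comparably in the channel.

We might worry that constructing the mutant changed its growth rate. Over roughly 10 to 20 generations, a difference of 5 to 10% could produce a twofold gap, although crowding would dampen it. We have no particular reason to expect that from the replacement itself, and growth curves would check it.

The medium, however, imposes a far larger growth difference. We are perfusing 75 μg/mL spectinomycin, a concentration used to select resistant meningococci, and only the mutant carries the marker. The wild type may attach normally, but its protein synthesis will stall once flow starts. About 43 mL of fresh medium passes through each channel, so the drug won't run out, and no established biofilm is there to offer protection. Arrested cells may stay green, but they won't multiply. Even five doublings would give the mutant a 32-fold gain, swamping a twofold retention advantage.

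Now let's imagine that the prophage does nothing. We would see almost the same picture, with thick mutant growth and sparse wild type. The uninfected blanks would look fine either way, and we could wrongly conclude that the prophage hinders colonisation.

As written, then, we should expect much more mutant biomass, with the wild type reduced to scattered cells or near background. We should keep spectinomycin for the mutant's selection plates, omit it from both inocula and the flow medium, and confirm similar growth in that medium. We would then expect the wild type to lead, by roughly twofold if the retention advantage acts once and carries through to final biomass.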